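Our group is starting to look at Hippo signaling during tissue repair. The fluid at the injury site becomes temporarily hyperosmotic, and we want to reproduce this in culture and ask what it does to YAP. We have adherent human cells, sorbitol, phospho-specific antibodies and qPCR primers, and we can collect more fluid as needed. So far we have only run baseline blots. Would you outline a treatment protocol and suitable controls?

Most people would start with 0.2 to 0.5 M sorbitol and assume that gentler stress does the same thing more weakly. For YAP, that assumption can give the wrong sign. Those doses stimulate LATS and increase inhibitory phosphorylation, while about 0.1 M reduces phosphorylation and turns target genes on.

First, and most importantly, let the tissue set your dose. Measure injured and uninjured fluid by osmometry at several stages, and add about 1 mM sorbitol for every mOsm/kg of difference. In mouse colon regenerating after DSS colitis, the difference is around 100, which calls for just 0.1 M.

Second, treat the cells. If your difference is similar, pipette 222 µL of 1 M sorbitol, dissolved in medium, into 2 mL of culture. Add 222 µL of ordinary medium to controls, and lyse both 20 minutes later. Keep to that concentration even if the effect looks modest, as twice as much may invert it.

Third, normalize phospho-S127 and phospho-S381 to total YAP. Mild stress should reduce both. Confirm that CTGF and CYR61 transcripts increase before calling it activation.

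Fourth, map the response with 0, 0.05, 0.1, 0.2 and 0.4 M, keeping density and duration identical. Expect 0.4 M to increase phosphorylation. Explore timing in a separate experiment.

Fifth, add genetic controls. The mild response depends on OXSR1, which holds back Hippo kinases through RhoB and F-actin, so its knockout should prevent both reduced phosphorylation and gene induction. The reduction should survive NLK knockdown. NLK's role in transient nuclear entry at high doses does not appear to explain mild stress.

Results across laboratories are mixed, and the evidence for the mild response comes from transformed lines, with no firm threshold or effect size. Rely on your own dose series, and redo it whenever you move to primary cells, change solute or extend the exposure.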